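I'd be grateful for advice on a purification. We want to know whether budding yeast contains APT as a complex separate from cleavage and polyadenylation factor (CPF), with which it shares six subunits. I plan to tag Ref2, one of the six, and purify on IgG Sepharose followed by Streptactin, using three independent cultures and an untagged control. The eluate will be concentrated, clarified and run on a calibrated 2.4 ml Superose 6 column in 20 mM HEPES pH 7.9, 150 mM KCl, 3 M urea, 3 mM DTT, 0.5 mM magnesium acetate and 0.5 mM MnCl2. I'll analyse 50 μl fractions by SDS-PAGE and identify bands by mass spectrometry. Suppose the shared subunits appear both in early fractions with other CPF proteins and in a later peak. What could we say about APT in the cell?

I start with what the column reports, which is the hydrodynamic size of whatever survives in its running buffer. Gels and mass spectrometry then identify the proteins, but cannot tell me when they parted company. Tagged Ref2 will recover both CPF and any free APT, and an APT module released from CPF could look just like one that was separate in the cell.

Could enough CPF come apart to make a visible peak? Dilution in 150 mM KCl alone would worry me only modestly for a complex that survives two affinity steps. But this buffer contains 3 M urea, enough to disrupt many protein interfaces while leaving tighter subcomplexes intact, and the run gives it tens of minutes to act. Substantial dissociation is quite plausible.

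If cells contained no free APT at all, I would then expect surviving CPF in the early fractions and released Ref2 with its partners later, exactly the proposed result. Independent cultures would reproduce it, and the untagged control only addresses nonspecific binding. Finding CPF-specific subunits depleted of Ref2 would point to breakage, since they were purified through Ref2, although overlapping peaks could conceal that.

I could therefore say that these subunits associate with CPF and, if they co-elute later, probably form a subcomplex that withstands urea. I could not say that APT exists separately in cells. I would rerun without urea, reinject the CPF peak with and without urea to see whether it generates the later peak, and test whether APT remains in fresh extract depleted through a CPF-specific subunit. A stoichiometric protein unique to the later peak would also be good evidence, worth tagging for a reciprocal native purification.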